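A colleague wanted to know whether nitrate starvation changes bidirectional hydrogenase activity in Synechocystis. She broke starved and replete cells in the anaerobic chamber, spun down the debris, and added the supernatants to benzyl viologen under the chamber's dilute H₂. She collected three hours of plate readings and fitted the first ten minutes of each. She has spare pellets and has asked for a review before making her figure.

Using supernatant straight from the centrifuge is customary, but it can understate activity however carefully air is excluded. Such reactions may peak at around half the attainable rate and halt in about half an hour. The most valuable change is to repeat the assay with desalting followed by reduced glutathione, keeping everything anoxic.

1. Wash a 5 mL desalting column with 25 mL of 50 mM phosphate, pH 6.8, containing 10% glycerol. Apply 0.5 mL of supernatant and recover the protein in about 2.5 mL.
2. Assay the recovered protein and dilute it to 0.5 mg/mL with 2.5 mM newly prepared reduced glutathione. Without thiol, desalted extract fades sooner, and an oxidized stock depresses rates.
3. Combine one part extract with ten parts H₂-equilibrated buffer at 30°C, for 1 mM benzyl viologen. Try 2.5 mM glutathione in this buffer too, since mixing dilutes it.
4. Read at 545 nm for about 200 minutes, lowering protein if absorbance leaves the linear range. Calibrate in the same plate with dye reduced by titanium(III) citrate.
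5. Fit the opening half hour, the steepest half hour, and minutes 120–150, because a ten-minute fit may capture only a lag. Multiply each blank-corrected slope per minute by the well volume in mL, then divide by (2 × absorbance per mM × mg protein) to obtain µmol H₂/min/mg.

She should verify that thiol alone and hydrogenase-free extract each leave the dye colorless. Adding that extract to prereduced dye will reveal reoxidation, which can flatten a curve while the enzyme still works.

Seconds of air can remove most activity. Only exposed samples should get 10 mM glutathione, which improves their partial recovery but prolongs the lag.

Support for the treatment is narrow, so she should compare untreated, desalted, and fully treated aliquots from each nitrogen condition. Her figure should describe net rates, measured at an H₂ level that may not be saturating.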